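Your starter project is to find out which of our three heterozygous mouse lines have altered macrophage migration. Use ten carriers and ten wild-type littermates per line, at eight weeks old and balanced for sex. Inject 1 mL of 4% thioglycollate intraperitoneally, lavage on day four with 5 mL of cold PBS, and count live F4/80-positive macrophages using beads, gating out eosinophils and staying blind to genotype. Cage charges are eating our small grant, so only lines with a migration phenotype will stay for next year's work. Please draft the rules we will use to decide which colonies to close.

Closing a colony is hard to undo, so I need to know what a normal count would exclude. Thioglycollate is good at exposing large failures of monocyte recruitment. Reading it as migration assumes that movement limits the number of cells recovered, and with a strong stimulus, four days to accumulate and one intact allele, it may not. Slower cells could catch up, and reduced entry could be offset by reduced exit. Equally, a changed count could reflect monocyte supply, survival or adhesion to the peritoneum. I could therefore close the interesting line and keep the wrong one.

The counting itself looks sound. Littermates and sex balance handle the obvious confounders, beads and blinding protect the measurement, and excluding eosinophils removes the main F4/80-positive contaminant. Precision is less comfortable. If animals vary by about 30%, which is my guess, ten per group leaves a confidence interval of nearly 30% either way on the difference. A nonsignificant result could easily hide a heterozygous effect, but more mice would raise costs without making the count specific to migration.

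The lavage does give me millions of macrophages from animals we have already paid for. Testing equal numbers directly would remove supply and accumulation from the comparison, although it would still sample only one kind of movement.

I will run the experiment as specified and put spare cells into a short transwell assay towards C5a, with medium-only wells, treating each mouse as one replicate. A line stays if migration differs by at least 25%, with a 95% interval excluding zero, whatever its lavage count. It closes if the interval lies entirely within 25% either way. Anything else is recorded as unresolved and also comes off the rack, since we cannot fund it. No colony closes until its sperm is frozen and has passed a thaw check.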